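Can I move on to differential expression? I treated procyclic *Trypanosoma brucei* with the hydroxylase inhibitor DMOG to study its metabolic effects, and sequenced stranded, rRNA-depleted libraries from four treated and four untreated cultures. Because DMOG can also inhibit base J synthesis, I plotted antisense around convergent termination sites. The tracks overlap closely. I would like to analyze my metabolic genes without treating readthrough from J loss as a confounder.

Antisense tracks like yours come from steady-state RNA running against a transcription unit's direction, including any made by polymerases that continue past a convergent stop. How much you see depends on the library, since depletion recovers 10–100 times more baseline antisense than poly(A) selection in bloodstream forms.

In that stage, overlapping tracks could mislead you. Depletion shows the broad rise that follows H4v loss but misses the local peaks that follow J loss, so you would need poly(A) libraries alongside it.

Your cells, however, are procyclic, and procyclic *T. brucei* has no base J. The inhibitor has none to remove, so there are no peaks from J loss for the background to conceal. A second preparation is unnecessary for this concern.

Go ahead with the libraries you have. Count sense reads per gene, check that replicates cluster, and test treated against untreated cultures in DESeq2 or edgeR with false discovery rate control. State the life stage and RNA fraction in your methods so that readers can follow the reasoning.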